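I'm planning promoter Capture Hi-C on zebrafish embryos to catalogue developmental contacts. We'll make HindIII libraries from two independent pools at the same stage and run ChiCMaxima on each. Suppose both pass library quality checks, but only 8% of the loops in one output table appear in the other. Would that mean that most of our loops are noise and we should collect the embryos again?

Most people would first remake the libraries or try a caller that gives more overlap. That figure alone justifies neither. In mouse and human data, good replicates give under 10% exact agreement with ChiCMaxima, and peaks often reappear a fragment or a few away, where a comparison of table rows misses them. GOTHiC reaches roughly half, yet its calls can overlap active chromatin less.

In zebrafish, treat this undercounting as a risk to test, especially as results vary between labs.

1. For every loop, find the closest call for the same bait in the other pool and record the separation.
2. Work out the fraction matched on the identical fragment, within 2.5 kb and within 20 kb. Use fragment IDs for the first figure, because ChiCMaxima also gives adjacent fragments a distance of zero.
3. Shuffle one pool's calls, keeping the number per bait and the distribution of distances from baits, and recalculate. This shows how many matches a wider window adds by accident.
4. Among loops lacking an identical partner, compare the share that finds a nearby one in the real and shuffled lists.
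5. Report the exact and windowed figures together.

If the real share is much higher, your 8% understated reproducibility. Even then, half or more of the calls may stay unmatched, and a 20 kb match will not separate enhancers a few kilobases apart. If the shares are similar, the extra matches cannot be told from chance, and you should stay with identical fragments.

Run this comparison before collecting more embryos. If nearby matching clearly wins, narrow the window from 20 kb to the smallest that holds most of the gain, and catalogue the loops supported in both pools at that distance.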